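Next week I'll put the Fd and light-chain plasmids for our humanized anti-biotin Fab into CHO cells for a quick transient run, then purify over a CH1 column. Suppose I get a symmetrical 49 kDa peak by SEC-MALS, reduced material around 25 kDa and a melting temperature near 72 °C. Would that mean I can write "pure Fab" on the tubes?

I need a non-reduced intact LC-MS run first, checked against the calculated masses of both Fd–light and Fd–Fd. Some humanized heavy chains come out of transient CHO as stable, disulfide-linked homodimers even with light chain co-transfected. That dimer would bind my column and pass all three tests, so those readings would mean Fab, homodimer or a mixture. An Fd–Fd peak would tell me dimer is there, though not exactly how much. I'll write "pure Fab" only if Fd–light is the sole pairing I can detect.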